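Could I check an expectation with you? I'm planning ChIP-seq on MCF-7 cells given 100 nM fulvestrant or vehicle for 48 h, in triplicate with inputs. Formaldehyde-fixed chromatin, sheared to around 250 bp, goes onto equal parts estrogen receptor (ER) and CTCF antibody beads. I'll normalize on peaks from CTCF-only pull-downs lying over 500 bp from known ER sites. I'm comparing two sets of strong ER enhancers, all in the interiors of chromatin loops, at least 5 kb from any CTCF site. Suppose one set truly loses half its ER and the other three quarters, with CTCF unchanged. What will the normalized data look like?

Let's start with what a read represents: a roughly 250 bp fragment caught by either antibody. The sequencer cannot tell which, so we should ask whether constant CTCF signal could sit under our ER peaks and flatten their changes. If it supplied a third of the vehicle signal, our expected ratios of 0.50 and 0.25 would become 0.67 and 0.50. But direct CTCF signal fades within a few hundred bases, and we are at least 5 kb away. Crosslinking through loop contacts could bring down a little enhancer DNA, but at strong ER sites away from the anchors, that should be minor.

Now let's imagine ER gone entirely. We would see those peaks fall to near local background while CTCF peaks remained, and the CTCF-only pull-downs let us check that floor. At roughly 5% of the vehicle peak, it would shift our ratios only to about 0.53 and 0.29. If ER had not changed at all, both ratios would be near one.

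So we should see CTCF peaks centred on no change, the first enhancer set near 0.5 of vehicle (log2 change of about −1), and the second near 0.25 (about −2). Background may compress these slightly, but the sets should separate clearly.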